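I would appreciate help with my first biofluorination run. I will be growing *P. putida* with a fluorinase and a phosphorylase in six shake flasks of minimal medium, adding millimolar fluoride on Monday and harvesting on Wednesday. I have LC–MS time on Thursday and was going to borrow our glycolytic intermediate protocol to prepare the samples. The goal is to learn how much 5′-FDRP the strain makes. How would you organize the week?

Above all, keep the spent medium. That is where most of your 5′-FDRP will be, phosphate group notwithstanding. A protocol that extracts only cells will recover next to nothing.

Fluoride is hard on this organism's membranes: a day at 10 mM damages them even in flasks that seem to grow well. My bet is that some product simply spills from hurt or dead cells, though I wouldn't be shocked if healthy ones pumped it out too.

On Monday, take 2 mL from each flask before dosing and again two hours afterward. Repeat on Tuesday and Wednesday at 24 and 48 hours. Spin each sample for 10 minutes at 5000 × g and freeze the supernatant. Wash the pellet once, save the wash, and extract the cells, spiking spare samples to check recovery.

On Thursday, run all three fractions with submicromolar standards, since a good strain gives only around 0.1 µg in the medium per milligram of dry cells. Report the recovery-corrected sum, and put the supernatants first in the queue.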